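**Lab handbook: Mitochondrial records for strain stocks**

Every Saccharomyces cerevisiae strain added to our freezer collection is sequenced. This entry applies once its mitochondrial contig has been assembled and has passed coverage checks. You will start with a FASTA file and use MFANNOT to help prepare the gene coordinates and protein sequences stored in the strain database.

1. **Annotate with `-g 4`.** Under the yeast table, 3, MFANNOT takes upstream AUA codons for starts and falsely lengthens many genes.
2. **Delete the resulting proteins.** Table 4 misreads this species' CUN and AUA codons.
3. **Join the annotated exons and translate with table 3.** This restores threonine and methionine while preserving the better boundaries.
4. **Label exports as table 3.** Otherwise, later users will mistranslate them.
5. **Check AUG starts against curated homologs.** False extensions stay in frame, so screening for internal stops misses them.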